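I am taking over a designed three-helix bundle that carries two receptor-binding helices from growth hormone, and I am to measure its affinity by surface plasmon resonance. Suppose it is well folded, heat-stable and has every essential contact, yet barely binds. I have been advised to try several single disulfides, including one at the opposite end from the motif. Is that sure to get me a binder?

Without that distant variant, I could miss my best molecule. Can a bond so remote really rescue binding? Yes. It is established for one far-end pair in a designed three-helix bundle that apparent affinity can rise more than tenfold, beating pairs near the motif, even with a parent melting around 70°C. That does not guarantee a winner in my bundle, so I need a spread of sites.

I will give each variant one pair at bonding distance, sparing all receptor contacts. One pair will join the far ends of the two motif-bearing helices through scaffold positions only. After purifying monomers and checking them on a non-reducing gel, I will run a concentration series of each beside the parent, with growth hormone as the positive control. If the hormone fails, the assay needs fixing.

Should nothing improve, I will check that the bonds formed before moving sites or redesigning. Otherwise I will keep the tightest binder and confirm its affinity in solution before quoting it, reranking there if the gain vanishes.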